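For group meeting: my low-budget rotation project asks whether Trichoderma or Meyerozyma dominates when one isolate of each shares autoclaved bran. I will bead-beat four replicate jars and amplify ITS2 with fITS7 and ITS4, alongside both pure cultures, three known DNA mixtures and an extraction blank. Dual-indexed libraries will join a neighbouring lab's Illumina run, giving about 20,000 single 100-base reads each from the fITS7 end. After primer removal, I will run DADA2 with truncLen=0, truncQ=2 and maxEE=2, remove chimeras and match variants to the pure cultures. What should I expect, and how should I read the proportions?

Our reads are short, and fITS7 sits in the conserved 5.8S gene, so could we run out of sequence before the two fungi differ? Removing the 19-base primer leaves about 81 bases, of which roughly 50 to 60 should be 5.8S and the rest ITS2. That would be thin for separating close relatives. But we have a filamentous fungus and a distantly related yeast, which should differ at several positions even in that end of 5.8S, and we only need to match each to its own pure culture. We can be quite confident of telling them apart.

Could processing silently remove one? With truncLen=0 we impose no fixed length, truncQ=2 cuts only at very poor bases, and maxEE=2 is lenient for reads this short. We have no pairs to merge, so a longer ITS2 cannot be lost that way. Chimeras should be scarce within so short a stretch, and 20,000 reads would give even a one percent minority about 200.

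The looser connection is between reads and the amount of fungus. Our known mixtures will show the combined effect of amplification bias and ribosomal copies per nanogram of DNA. They cannot correct for unequal breakage of yeast cells and hyphae, DNA per unit biomass, or DNA from spores and dead cells. Those could reverse a narrow lead, though they are much less likely to explain an overwhelming one.

We can go ahead as planned, expecting one main variant per isolate, perhaps with minor ones, and few reads in the blank. We will read each jar against the mixtures as an approximate share of recovered fungal DNA, treating the four jars as our replicates. A large, consistent excess supports dominance in that sense, while something like 60:40, or jars that disagree, leaves us without a clear winner.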